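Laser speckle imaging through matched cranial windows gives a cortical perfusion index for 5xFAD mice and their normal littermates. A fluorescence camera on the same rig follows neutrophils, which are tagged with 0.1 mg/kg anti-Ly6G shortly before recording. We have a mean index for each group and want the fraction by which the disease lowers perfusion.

Let untreated perfusion be M in mutants and C in littermates. Tagging can itself improve flow, probably by reducing neutrophil adhesion, so the camera sees M(1 + a) and C(1 + w). The observed deficit d therefore satisfies 1 − d = (M/C)(1 + a)/(1 + w), making the untreated deficit 1 − (1 − d)(1 + w)/(1 + a).

Littermates rarely have stalls, so expect w near zero. Any positive a then hides part of the deficit despite equal dosing. Record perfusion before tagging. Since evidence is sparse and inconsistent across laboratories, measure both fractional rises yourself against vehicle.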